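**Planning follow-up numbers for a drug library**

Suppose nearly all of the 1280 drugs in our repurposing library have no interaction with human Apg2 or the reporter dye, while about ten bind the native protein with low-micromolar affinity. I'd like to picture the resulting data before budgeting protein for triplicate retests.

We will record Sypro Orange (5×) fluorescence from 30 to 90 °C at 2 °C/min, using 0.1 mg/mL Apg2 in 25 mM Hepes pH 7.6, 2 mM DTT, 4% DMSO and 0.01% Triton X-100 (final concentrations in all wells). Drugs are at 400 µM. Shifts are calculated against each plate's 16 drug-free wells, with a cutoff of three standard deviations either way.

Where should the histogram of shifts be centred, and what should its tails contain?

Sypro Orange brightens in hydrophobic surroundings, so I first ask what besides unfolding Apg2 could supply them. Triton micelles could, and enough of them would bury the melt. However, 0.01% is roughly 0.16 mM, below the usual micelle threshold of 0.2 to 0.3 mM. The margin is modest, so I'd look at a protein-free heating curve alongside the first controls, but I expect some shared background with a usable transition.

Could 4% DMSO distort things? It might move the melting temperature by roughly a degree or two, but it does so in the reference wells too, and subtraction removes that. It would have to largely unfold Apg2 or block its binding sites to spoil the screen, which is unlikely at this concentration.

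Next I picture the library with no binders at all. A perfectly known Gaussian three-standard-deviation cutoff would pass 0.27%, or three to four drugs. Estimating the mean and spread from only 16 wells raises that to about 1%, or roughly 14 drugs, divided between the two tails. That matters for budgeting, because populated tails alone would not demonstrate binding.

Finally I add the ten binders. Apg2 is about 1 µM, and 400 µM drug is far above a low-micromolar dissociation constant, so they should saturate it. Preferential binding to the native state should raise the melting temperature by roughly a few degrees, although a ligand for a domain that contributes little signal could be missed.

I therefore expect a narrow histogram centred on zero. The positive tail should contain most of the ten binders plus a handful of chance hits near the cutoff. The negative tail should contain a similar handful of chance hits and any rare destabilisers or dye artefacts. I'd budget for about 25 to 30 triplicate retests, or 75 to 90 wells plus controls, which is roughly 0.3 mg of Apg2 at 25 µL per well.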